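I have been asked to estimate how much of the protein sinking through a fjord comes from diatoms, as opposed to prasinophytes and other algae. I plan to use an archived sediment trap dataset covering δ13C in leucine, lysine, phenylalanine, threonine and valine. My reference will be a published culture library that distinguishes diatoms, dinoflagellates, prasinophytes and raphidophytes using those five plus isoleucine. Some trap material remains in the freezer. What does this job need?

The traps lack isoleucine, and without it diatoms and prasinophytes overlap in one such library. If isoleucine holds a contrast that the others cannot replace, a cleverer model won't rescue my estimate. I'll fit the library on six amino acids and again on my five, each time subtracting every sample's own mean across that panel. Then I'll compare cross-validated diatom–prasinophyte errors, since overall accuracy can hide a confused pair. If they stay distinct, I'll use the archive. Otherwise, I'll have the frozen material measured for all six before estimating any diatom share.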